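**Testing nuclear import with importazole and fractionation**

In transiently transfected human cells, three hours of importazole can weaken a tagged protein's cytosolic band as well as its nuclear band. Anyone expecting simple redistribution may discard a valid experiment because nothing accumulates in the cytosol, or overstate the import defect from nuclear loss alone.

Even a largely non-nuclear protein can lose some cytosolic signal. Reliance on importin β1 causes an additional nuclear loss, so the nuclear band can fall by about half while the cytosolic band falls modestly.

The cause of the cytosolic decline is unknown. The drug may exclude transcription factors needed for plasmid expression from the nucleus, or toxicity may remove heavily transfected cells. Either way, a weaker nuclear band cannot by itself show blocked import when a treatment may also change protein abundance.

**Where it applies**

The decline occurs with Flag-tagged *Orientia* Ank proteins in HeLa cells, but results differ between labs. With other proteins, lower doses and longer treatments, totals can look unchanged or rise. In any similar system, include the control and whole-lysate check by default.

**Procedure**

1. Express your protein and, in parallel, a non-nuclear control with the same tag.
2. Treat each with importazole or vehicle. A workable schedule is 3 hours, starting 16 hours after transfection. A possible starting dose is 50 µM, although this may be toxic.
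3. Count viable cells and blot whole lysates for both constructs against a total-protein stain, since the control may not track your protein. If totals or viability drop sharply, first try a lower dose or shorter treatment.
4. Fractionate, then measure nuclear tag relative to lamin A (N) and cytosolic tag relative to GAPDH (C) in three independent experiments. Use the control to gauge nuclear background and reveal any general decline.
5. Compare the losses. The ratio R = (N_drug / N_vehicle) / (C_drug / C_vehicle) cancels a uniform decline, but not a compartment-specific one. It is unreliable when nuclear signal is near background.
6. For drug-free support, workable options are co-immunoprecipitating importin β1 and imaging mutants that bind it poorly.

**Reading the result**

The usual reading is right when totals are unchanged and fractions are clean: a nuclear fall with a cytosolic rise means redistribution. Nuclear loss can also be read directly in permeabilized cells given a fixed amount of stable, purified cargo.

If your protein's total rises or diverges from the control's, normalize to its own total and confirm by imaging. If both totals fall similarly, infer impaired import only when R is reproducibly below one and the control shows no similar nuclear loss.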